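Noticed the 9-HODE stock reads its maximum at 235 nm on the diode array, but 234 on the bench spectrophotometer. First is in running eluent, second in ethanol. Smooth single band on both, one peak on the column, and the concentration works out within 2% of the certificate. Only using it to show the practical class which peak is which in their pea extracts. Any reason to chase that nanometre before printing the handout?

No, go ahead and print. A 1 nm difference is normal between instruments and solvents, and your other checks show the stock is fine. Put "about 235 nm" on the handout to match the diode array.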